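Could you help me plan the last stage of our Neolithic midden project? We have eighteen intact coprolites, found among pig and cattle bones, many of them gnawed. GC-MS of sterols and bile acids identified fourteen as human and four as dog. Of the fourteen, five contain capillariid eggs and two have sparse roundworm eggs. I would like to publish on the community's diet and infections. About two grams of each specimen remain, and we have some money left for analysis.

Writing "five of fourteen human stools" now could credit people with what their dogs ate, exaggerating both offal consumption and zoonotic infection. Specimens that pass as human by lipids can prove rich in dog DNA, and recognising four dogs does not show that the assay caught them all. Evidence on this is limited and gives no error rate, so spend the money checking your own producers.

1. Test all fourteen, beginning with the capillariid specimens but continuing through the ordinary ones. Include the four dog specimens, blanks, midden sediment and any securely attributed human coprolite you can obtain.

2. Remove about 0.25 g from each centre. Bead beat for 15 minutes, then digest with proteinase K overnight at 35°C. Spin in binding buffer at 4°C until clear, allowing 6–24 hours, to remove inhibitors. Purify on silica.

3. Build shotgun libraries and aim for around 2–4 million reads apiece.

4. Deduplicate reads at least 24 bases long and make lowest common ancestor assignments against a broad database containing dog, human and livestock.

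5. Tabulate dog reads (D), human reads (H) and D/(D+H). Interpret these beside your controls, because there is no validated cutoff.

6. Look for short fragments and terminal C-to-T damage in each host. Ask whether dog meat or later contamination could explain the dog reads, and see which host the gut bacteria suggest.

7. Attribute specimens where lipids and authenticated DNA match. If dog DNA dominates a lipid-human specimen, publish the disagreement, call it possibly canine and remove it from the human count. If DNA fails, write "human-like lipid profile, producer unconfirmed."

Keep your egg identifications regardless. Shallow sequencing may find no parasite DNA, and even targeted capture tends to miss roundworm at about 30 eggs per gram or fewer. Unresolved specimens still place the parasites at the site. Finally, capillariid eggs can pass through with food, so even a confirmed human stool does not prove that infection.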